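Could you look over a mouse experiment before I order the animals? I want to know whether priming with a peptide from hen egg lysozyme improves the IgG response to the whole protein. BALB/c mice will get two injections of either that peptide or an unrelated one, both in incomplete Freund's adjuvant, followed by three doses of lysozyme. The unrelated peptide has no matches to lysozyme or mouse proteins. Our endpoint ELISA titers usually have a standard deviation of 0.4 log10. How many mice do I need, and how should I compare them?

Order enough for a third group, primed with adjuvant alone and given the same lysozyme doses alongside the others. An unrelated peptide can lower the later antibody response roughly threefold despite a clean homology search. With only your two groups, useless priming could therefore look successful.

For 80% power, allow about 16s²/d² mice per group. With your standard deviation s = 0.4 and a target difference d = 0.5 log, that rounds up to 11. Take about 14 to allow for multiple comparisons.

Call the mean log10 titers T for test, C for unrelated peptide and A for adjuvant alone. Your original comparison splits as T − C = (T − A) + (A − C). Run ANOVA, obtain Tukey intervals for all three differences, and convert each to a fold change as 10^difference.

Claim enhancement only if T exceeds both A and C. If T is near A and C is lower, report suppression by the control. Wide intervals settle nothing.

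Evidence for such suppression is limited, and its frequency is unknown. The third group checks your own peptide.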